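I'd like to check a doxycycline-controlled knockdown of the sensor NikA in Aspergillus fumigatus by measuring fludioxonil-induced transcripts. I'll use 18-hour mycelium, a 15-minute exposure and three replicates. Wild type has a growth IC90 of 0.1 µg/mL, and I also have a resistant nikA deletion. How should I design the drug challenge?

Best answer: You're inferring a protein's loss from an effect it may not be alone in producing. Wherever there is a fallback, successful removal can look like failure. Nuclear lamins that assemble badly, for instance, can still line the nucleus because a lipid anchor keeps them there.

Your equivalent would be transcripts rising without NikA, leading you to abandon a good knockdown as leaky.

That can happen with too much fludioxonil. Induction depends on NikA at 1 and 10 times the IC90, but at 100 times even a resistant deletion partly responds, for unknown reasons. Run wild type and the deletion through vehicle, 0.1, 1 and 10 µg/mL in your doxycycline medium. Then challenge the knockdown at the lowest dose that clearly induces wild type but not the deletion.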